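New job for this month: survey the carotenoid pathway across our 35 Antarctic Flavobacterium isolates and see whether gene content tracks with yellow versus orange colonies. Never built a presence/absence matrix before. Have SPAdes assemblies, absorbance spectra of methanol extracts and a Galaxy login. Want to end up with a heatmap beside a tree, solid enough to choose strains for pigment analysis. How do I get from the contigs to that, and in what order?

I'd annotate all 35 genomes identically, group the proteins into orthogroups, and plot the pigment genes beside the resulting species tree. Work in this order, using Galaxy until the last step:

- Check assemblies with QUAST and CheckM, aiming for over 95% completeness and under 5% contamination. Drop contigs below 500 bp.
- Annotate with Bakta or Prokka, adding Flavobacterium johnsoniae UW101 as a reference and a Chryseobacterium as the outgroup.
- Run OrthoFinder on the protein files with default settings. It handles multiple species better than Roary and gives you both gene counts and a tree.
- Identify pigment orthogroups by BLASTP with characterised Flavobacteriaceae proteins, starting at an E-value of 1e-10, 30% identity and 70% coverage. Include CrtB, CrtI, CrtY, CrtYcd, CrtZ, CrtD and CrtA-OH, plus DarA and DarB for flexirubins. Check CrtI and CrtD assignments with a gene tree, since they are easily confused.
- Make the matrix with one row per isolate and one column per gene, converting counts to 1 or 0. Confirm zeros with TBLASTN against the contigs, since annotation can omit real genes. Prokka, for example, by default drops any that overlap a predicted tRNA, even a doubtful one. Score intact, full-length orthologues as present, and mark genes broken by contig ends as uncertain.
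- Load the tree into iTOL, adding the matrix as a heatmap and colony colour as a strip. Isolate names must match exactly.

If the isolates prove to be one species (above about 95% ANI), Panaroo followed by IQ-TREE will resolve them better.

Before interpreting colour, put a drop of 20% KOH on some biomass from each isolate. A red or brown shift that reverses with acid indicates flexirubins, which can make colonies orange regardless of carotenoid content. Compare your spectra too: zeaxanthin peaks near 450 and 477 nm, while a main peak around 470 nm or above suggests a longer chromophore. Matching shapes at different intensities per unit biomass point to pigment quantity.

For pigment analysis, choose two or three strains per combination of genes and spectrum, favouring close relatives with different colours, and grow them under identical light and temperature.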